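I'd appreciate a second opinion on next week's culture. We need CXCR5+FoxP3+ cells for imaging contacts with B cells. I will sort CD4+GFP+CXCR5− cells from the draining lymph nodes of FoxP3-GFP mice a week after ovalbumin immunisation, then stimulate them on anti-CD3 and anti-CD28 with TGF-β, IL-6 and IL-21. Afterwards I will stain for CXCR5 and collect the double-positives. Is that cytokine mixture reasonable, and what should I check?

A hasty review would strike out IL-6 and IL-21 as a threat to FoxP3, and so discard a mixture that suits your cells.

That threat is real when FoxP3 has been induced in a dish. Naive mouse CD4 cells lose it under those cytokines, and anti-IL-2 erodes it as well. For them, TGF-β from activation with IFN-γ and IL-4 blocked, and IL-2 left alone, gives around 40% or more double-positives in 3.5 days.

You, however, are sorting cells that already express FoxP3 from immunised animals. Such Tregs keep it and acquire CXCR5 when given TGF-β, IL-6 and IL-21, so proceed as planned.

Check purity after the first sort, then stimulate with all three cytokines. Keep a few wells without IL-6 and IL-21 for comparison, and set the CXCR5 gate with a fluorescence-minus-one control. Follow a pilot plate to choose your harvest day. When you collect the double-positives, fix a portion and stain for FoxP3 itself, because GFP can linger. Look also for high Bcl6 and PD-1 before you begin imaging.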